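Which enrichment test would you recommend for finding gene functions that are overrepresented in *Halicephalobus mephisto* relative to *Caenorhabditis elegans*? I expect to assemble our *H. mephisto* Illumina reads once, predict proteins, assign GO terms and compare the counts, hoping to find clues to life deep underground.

The usual choice is Fisher's exact test with false discovery correction, but it treats assembly errors as biology. Shattered Platanus or SOAPdenovo2 drafts of *H. mephisto* carry about 50% extra length, mostly in tiny contigs, duplicating some genes while losing others.

Before counting, assemble under several settings and measure each result at 200 bp and 1 kb minimums. Compare read-mapped SNP density with GenomeScope's heterozygosity too. If length tumbles and SNP density is low, filtering will only lose more genes. Switch settings or assembler, then run your test on a draft that passes.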